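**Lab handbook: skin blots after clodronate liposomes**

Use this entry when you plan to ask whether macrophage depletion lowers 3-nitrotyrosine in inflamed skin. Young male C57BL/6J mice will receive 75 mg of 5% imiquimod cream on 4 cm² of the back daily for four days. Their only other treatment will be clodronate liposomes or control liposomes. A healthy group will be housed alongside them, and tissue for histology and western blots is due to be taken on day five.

1. Keep the day-five harvest. Next-day collection is a problem when testing tempol, which lowers this signal within 30 minutes of injection but no longer does so at 24 hours. The intervention here is macrophage depletion, whose effect shows at an ordinary endpoint, as does the rise with disease.

2. Collect all three groups in one session, alternating among them. This keeps the time since cream application comparable.

3. Snap-freeze the blot samples immediately. Homogenize in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS with protease and phosphatase inhibitors, to extract protein while limiting degradation.

4. Run 50 µg per lane, transfer to PVDF and block in 5% skimmed milk. Put every group on each gel so that membrane differences do not mimic treatment effects.

5. Probe with anti-3-nitrotyrosine clone 39B6 at 1:500 overnight at 4°C, followed by anti-mouse IgG at 1:2000 and chemiluminescence. Measure whole lanes, since many proteins carry the modification.

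6. Divide by GAPDH intensity to correct for loading, and report the endpoint difference between clodronate and control liposomes.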